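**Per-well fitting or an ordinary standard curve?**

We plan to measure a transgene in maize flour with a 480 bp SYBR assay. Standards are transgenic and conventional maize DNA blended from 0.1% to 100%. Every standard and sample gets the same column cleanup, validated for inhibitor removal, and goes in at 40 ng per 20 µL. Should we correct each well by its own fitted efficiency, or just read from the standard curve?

**Best answer**

Flour makes people think of inhibitors, but your validated cleanup covers that.

The other question for any dilution series is whether lowering the target also strips away its surroundings, so that the reference stops behaving like the unknowns. In long SYBR assays, plasmid diluted in water can amplify less efficiently than DNA-rich samples, and copies are then overestimated despite a respectable curve. The cure there is about 0.05 ng/µL non-target DNA throughout the master mix, checked by comparing individual amplification curves.

That problem needs wells with very little total DNA, and you have none. Conventional maize replaces transgenic maize down your series, so even the lowest standard holds 2 ng/µL, exactly like the samples.

Use the ordinary standard curve, with your usual mix, replicates and blanks.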